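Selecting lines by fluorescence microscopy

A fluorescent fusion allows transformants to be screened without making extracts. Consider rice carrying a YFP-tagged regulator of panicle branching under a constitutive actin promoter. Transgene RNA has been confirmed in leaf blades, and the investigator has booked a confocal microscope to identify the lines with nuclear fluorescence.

Image the tissue where the native gene is most active, here probably young panicles, alongside blades and nontransgenic controls. Blades alone may eliminate useful lines, because a continuously transcribed factor can be degraded there too quickly to be seen. This pattern is not established for every factor, so let the comparison decide. To examine dark blades, expose living protoplasts from them to 50 µM MG132 or DMSO, and image at zero, two and four hours. Nuclei that brighten only with inhibitor suggest proteasomal removal. Score every line at one stage in the tissue that fluoresces.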